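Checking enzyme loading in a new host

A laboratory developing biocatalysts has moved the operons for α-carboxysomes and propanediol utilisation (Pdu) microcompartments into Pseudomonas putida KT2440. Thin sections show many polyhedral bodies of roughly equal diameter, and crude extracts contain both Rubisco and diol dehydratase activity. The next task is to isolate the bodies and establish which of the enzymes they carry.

Divide the culture before breaking the cells, apply each compartment's standard purification unchanged, and measure both enzymes in both products. Bodies that look alike need not purify together, so one preparation can omit a whole population. Because the reason is unknown, a compromise recipe cannot be trusted either.

For carboxysomes, sonicate one portion in Tris-EDTA-magnesium-bicarbonate buffer with 10% CelLytic B. Remove debris at 12,000 × g, collect particles at 47,000 × g, and separate them on 10–50% sucrose (105,000 × g, 30 minutes).

For Pdu compartments, lyse the other portion gently with B-PER II, lysozyme and DNase I in high-KCl propanediol buffer. Remove debris likewise, collect at 20,000 × g for 20 minutes, and wash.

Blot each product for both shell families and inspect it by electron microscopy. Trace any absent enzyme through the lysate and discarded fractions before declaring it unpackaged. Use two-colour imaging of cells to look for bodies holding both cargoes.

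Selective recovery is documented only for this pair in Salmonella, so test it in Pseudomonas by taking single-operon strains through both purifications.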